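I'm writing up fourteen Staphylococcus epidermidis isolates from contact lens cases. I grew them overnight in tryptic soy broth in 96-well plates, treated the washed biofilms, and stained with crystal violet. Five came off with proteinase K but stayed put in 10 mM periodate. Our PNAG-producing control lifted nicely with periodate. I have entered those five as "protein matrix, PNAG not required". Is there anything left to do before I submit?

Change those entries to "protein contributes; PNAG undetermined, possibly mixed". Periodate can strip your control yet spare other PNAG-dependent biofilms, and needing protein does not exclude needing PNAG.

Digest fresh, washed biofilms with dispersin B, which cuts PNAG, at 20 µg/ml for 30 minutes at 30°C. Calculate percentage removal as 100 × (1 − treated/buffer control) from blank-corrected absorbances. Relabel any of the five that clearly detach as mixed.

Periodate's reliability differs among labs, and some find no resistance, so rerun it on that plate to check yours.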